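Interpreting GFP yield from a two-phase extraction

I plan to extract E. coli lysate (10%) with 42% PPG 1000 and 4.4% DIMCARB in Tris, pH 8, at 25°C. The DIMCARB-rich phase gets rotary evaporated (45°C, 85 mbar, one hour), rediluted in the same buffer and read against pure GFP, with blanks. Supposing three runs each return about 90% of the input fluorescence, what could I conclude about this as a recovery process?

Let's follow the GFP from the lysate. It can enter the DIMCARB-rich phase, stay with the PPG or collect at the interface. Anything left behind lowers our final number, so about 90% leaves little room for those losses, provided we compare total fluorescence corrected for volume.

In the evaporator, DIMCARB leaves as dimethylamine and carbon dioxide, along with water, while GFP stays. Could heat and transient alkalinity unfold it? Folded GFP tolerates 45°C and moderately alkaline conditions well, and denatured GFP is dark. Any damage, along with material stuck to the flask, is already counted in our missing 10%.

At redilution, could residual amine raise the pH and brighten the survivors enough to hide a large loss? Common GFP variants are already near their fluorescence plateau at pH 8, so we would expect a few percent at most.

We can conclude that extraction plus evaporation reproducibly recovers about 90% of the fluorescent GFP at this scale, which makes it a good recovery step. Host proteins and other nonvolatile material in that phase also stay in the flask, so a purity claim would need a gel and fluorescence per milligram of protein. Claiming solvent recycling would need its own DIMCARB balance.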